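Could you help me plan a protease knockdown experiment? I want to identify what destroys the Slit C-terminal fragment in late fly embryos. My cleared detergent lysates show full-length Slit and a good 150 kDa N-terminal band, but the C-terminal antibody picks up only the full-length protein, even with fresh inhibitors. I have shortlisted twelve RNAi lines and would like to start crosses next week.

Hold the crosses until you know whether you are extracting the fragment. Your N-terminal band indicates cleavage, but its missing partner tells you neither how much occurred nor whether anything was destroyed.

Start by rechecking 80 and 40 kDa. For unexplained reasons, some groups get a clear 80 kDa band without collagenase, while others need digestion to see a 40 kDa band reliably. Your preparation could behave either way.

If both regions are blank, blot a hot SDS extract of your insoluble pellet. Then gently Dounce about 75 embryos in 500 µL of M3, spin at 4,000 × g for five minutes, and save the medium. Treat the washed cells in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Spin again for seven minutes and blot the medium, supernatant and lysed pellet. Include undigested cells, and check that collagenase does not generate the fragment from soluble Slit.

Release by digestion would suggest matrix retention without excluding degradation. Use whichever preparation recovers the fragment to score any knockdowns.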